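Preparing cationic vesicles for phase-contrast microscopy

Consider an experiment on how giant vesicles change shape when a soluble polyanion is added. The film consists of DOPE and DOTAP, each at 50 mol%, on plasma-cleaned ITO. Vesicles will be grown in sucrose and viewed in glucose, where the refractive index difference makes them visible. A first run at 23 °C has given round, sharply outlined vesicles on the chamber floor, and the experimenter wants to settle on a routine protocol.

The room-temperature procedure should be kept. A suitable swelling temperature is one at which the complete mixture is both fluid and lamellar, and equimolar DOPE/DOTAP on its own meets these conditions from 4 to 60 °C.

These lipids do become troublesome when they carry about 5 mol% of an aromatic dye. The dye encourages junctions between bilayers from around 20 °C upward, and such films must be swollen near 3 °C. Here, however, the two lipids make up the entire film, and the sugars supply the contrast. No dye is present to disturb the phase, and the settled vesicles show that swelling works. Refrigeration would add effort without a clear purpose.

Accordingly, dry each film under vacuum, fill the chamber with 150 mM sucrose, and electroform at 23 °C using the field and duration that already succeeded. Dilute into glucose of equal osmolarity over avidin-coated glass, and allow half an hour for settling before adding the polymer. Revisit the temperature if a later experiment calls for several mole percent of membrane label.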